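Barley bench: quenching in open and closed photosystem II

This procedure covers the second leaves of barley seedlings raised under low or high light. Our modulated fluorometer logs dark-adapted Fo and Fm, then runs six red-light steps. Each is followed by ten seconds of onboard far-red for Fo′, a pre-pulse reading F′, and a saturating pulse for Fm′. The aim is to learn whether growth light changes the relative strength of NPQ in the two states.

1. Read the inert fluorescence standard at the run settings and record g = far-red on / far-red off. Onboard far-red can strengthen the measuring light, lifting Fo′ enough to mask much of its small decline.

2. Repeat with a non-fluorescent blank, because an additive offset cannot be removed by division.

3. Divide only the readings made during far-red by g. The others were unaffected.

4. Take the photosystem I signal off every value, because it also makes NPQ look smaller. If it is unmeasured, bracket 30% of Fo.

5. Compute open NPQ as (Fo/Fo′ − 1) × Fm/Fo and closed NPQ as Fm/Fm′ − 1. Dropping Fm/Fo understates the open value at least fivefold in healthy leaves. Never derive Fo′ from Fm′, which presumes equal quenching.

6. Regress Fm/F′ − 1 on closed NPQ, admitting only reopened readings without actinic light. The slope should reproduce the open-to-closed ratio. Pairs fall within one second, which excludes relaxation as the explanation.

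7. Keep one fit per leaf, since photoinhibition and state transitions can displace intercepts from Fm/Fo − 1.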